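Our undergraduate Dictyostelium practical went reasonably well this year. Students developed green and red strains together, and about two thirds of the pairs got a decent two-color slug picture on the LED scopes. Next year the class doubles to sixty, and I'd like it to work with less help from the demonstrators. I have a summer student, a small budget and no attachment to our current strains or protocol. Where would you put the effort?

I'd put most of the effort into bright, uniformly labeled strains, because an obvious signal forgives beginners' microscopy. Ask the Dicty Stock Center or a nearby lab for GFP and mCherry act5 knock-ins in the same parent, which stay labeled without selection. Have the summer student compare candidates as slugs on your worst scope, since brightness in growing cells can mislead. Unfused mNeonGreen, for example, can fade badly by the slug stage, though not in every setup, so check it beside GFP if you're offered it. If your red filters are TRITC sets, mScarlet is a better match than mCherry. If knock-ins are too dim, try clones with multicopy integrations.

Next, standardize development. Start with log phase cells washed twice in KK2, and spot 10 µl drops at 1, 2 and 5 × 10⁷ cells/ml on thin 1.5% water agar. Keep plates at 22°C in a humid, dark box with one side slit, and find the density and timing, usually 16 to 24 hours, that suit your timetable. Compare 50:50 and 10:90 mixes, as a minority color shows individual cells better.

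For the class, hand out washed, counted cells and a one-page picture guide with starting exposures. Cardboard shades against room light are a cheap improvement. Prepare spare plates a few hours apart so that every pair has something to image.

Finally, freeze plenty of stocks and have a few novices run the practical unaided. Wherever they need help, rewrite that step.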